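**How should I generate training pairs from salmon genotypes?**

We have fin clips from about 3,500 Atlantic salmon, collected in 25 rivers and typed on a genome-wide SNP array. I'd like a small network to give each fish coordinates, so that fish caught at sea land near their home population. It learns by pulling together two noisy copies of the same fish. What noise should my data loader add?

**Best answer:** Flip alleles, and leave the changes unmarked. Whenever you load a copy, sample q from Uniform(0, 0.99). With probability q per locus, turn a homozygote into a heterozygote, or a heterozygote into either homozygote by coin toss. Then add masking at its own independently sampled rate.

Setting calls to missing feels safer, but by itself it can misassign around four times as many unseen individuals. Turning up the missingness doesn't recover the loss.

Support for this is limited to strongly separated groups, so test both loaders on reserved fish from known rivers.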